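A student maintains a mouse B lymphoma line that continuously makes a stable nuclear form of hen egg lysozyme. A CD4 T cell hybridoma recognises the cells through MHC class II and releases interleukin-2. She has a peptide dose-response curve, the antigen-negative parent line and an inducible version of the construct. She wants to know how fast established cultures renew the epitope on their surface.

**Why not time the inducible version?** Waiting for protein to accumulate can add days.

**What should she do instead?** Strip presenting cells in citrate/phosphate, pH 3.1, for 20 minutes on ice, which can erase class II recognition where brief washes may not. Neutralise, wash, reculture and fix timed samples. Divide stripped by unstripped responses, subtracting parent-line background from both.

**Will this work in mouse cells?** The evidence comes from human lymphoblastoid lines, so she must confirm near-zero initial recognition, survival and restored stimulation with added peptide.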